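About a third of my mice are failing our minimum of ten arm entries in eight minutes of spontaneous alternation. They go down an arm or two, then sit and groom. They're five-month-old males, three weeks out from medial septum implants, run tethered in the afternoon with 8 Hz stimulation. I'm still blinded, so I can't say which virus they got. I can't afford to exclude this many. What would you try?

My best bet is tether drag or stress from being connected. Counterbalance the cord, check that the rotary joint turns freely, and give three to five days of handling and tethering outside the maze. Let them settle for ten minutes after connection.

Next, afternoon mice may simply be sleepy if it's their light phase. Test early in the dark phase at 10 to 20 lux.

Septal stimulation could also alter movement. Have a colleague check whether failures cluster by virus, since that could be a result. A quick open-field comparison of untethered, tethered and stimulated conditions should separate cable from light.

Retest everyone after a week with new cues, because novelty drives entries. If some still stall, prespecify scoring the first ten entries within 15 minutes for all mice.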